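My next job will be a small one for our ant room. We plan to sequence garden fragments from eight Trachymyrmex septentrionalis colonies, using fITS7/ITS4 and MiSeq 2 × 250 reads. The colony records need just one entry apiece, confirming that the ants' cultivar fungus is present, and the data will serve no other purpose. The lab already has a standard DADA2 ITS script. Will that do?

These are the primers, instrument and habitat in which I'd worry about a missing genus. Trichoderma and Meyerozyma reads turn poor partway through, and the standard script can throw them away during filtering and merging even when they dominate. If I were asked about garden weeds or community proportions, I'd start with Trimmomatic SLIDINGWINDOW:5:20 on the raw reads.

But the records only ask whether the cultivar is there, and the untrimmed workflow detects that fungus well. Trimming would retain more of its reads without changing a yes into anything else. Losing another genus could inflate the cultivar's percentage, but it couldn't create cultivar sequences, and I'm not recording percentages.

That leaves the ordinary procedure.

1. I'll match each pair of read files to its colony, and carry the extraction blank and PCR negative through with them.

2. I'll remove the primers with cutadapt, including any reverse-complemented primer at the far end of a read.

3. I'll run filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50.

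4. I'll learn the error rates, denoise the forward and reverse reads, and join them with mergePairs.

5. I'll make the sequence table and remove chimeras.

6. I'll assign taxonomy against UNITE, then compare the candidate cultivar variants with reference sequences from ant cultivars, since a database name alone may be too coarse.

7. I'll mark a colony as confirmed when its cultivar count stands well above anything in the negative controls. That keeps a few stray reads from counting as a detection.

Each confirmed record will say that the cultivar was detected by ITS2 sequencing, with the sampling date and script version. That answers the whole question, so I'll use the lab's script as it stands.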